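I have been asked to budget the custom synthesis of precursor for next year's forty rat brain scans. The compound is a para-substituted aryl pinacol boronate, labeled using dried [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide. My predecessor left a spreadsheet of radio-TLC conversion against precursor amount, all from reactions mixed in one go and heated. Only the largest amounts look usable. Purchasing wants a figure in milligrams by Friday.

That spreadsheet could make me overbuy. Letting copper meet fluoride first can roughly double conversion when boronate is scarce. I'll dissolve the dried fluoride in n-butanol, stir it with just the copper solution for five minutes at room temperature, then add 7 µmol of boronate, equimolar with copper, and heat at 110 °C for ten minutes. The evidence is thin, so I'll replicate both orders on our compound. Then I'll reduce boronate and copper together, keeping the pre-stir, and base the purchase on the lowest dependable loading.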